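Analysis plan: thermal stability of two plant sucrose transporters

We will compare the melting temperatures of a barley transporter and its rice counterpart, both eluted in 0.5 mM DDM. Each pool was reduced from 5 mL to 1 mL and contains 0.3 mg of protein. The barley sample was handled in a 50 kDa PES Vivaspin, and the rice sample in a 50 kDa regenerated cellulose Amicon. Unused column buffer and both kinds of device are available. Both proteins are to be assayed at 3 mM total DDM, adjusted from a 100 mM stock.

Detergent carryover will be estimated separately for each device. A DDM micelle weighs roughly 70 kDa, which suggests that both filters would retain it, but that comparison does not predict retention. Dilute DDM passes essentially freely through 50 kDa PES and accumulates over 50 kDa cellulose. Identical additions could therefore make a detergent effect look like a species difference.

Each device will be assigned a concentration factor, cf, on a scale from zero for unchanged concentration to one for complete retention. Provisional values are zero for PES and about 0.6 for cellulose. They apply near our starting concentration and will not be reused for stronger buffers.

Free DDM will be calculated as initial × [1 + cf × (n − 1)], with fold concentration n = 5. This predicts 0.5 µmol in the barley retentate and 1.7 µmol in the rice retentate.

Bound DDM will then be added, since it travels with the protein. We will provisionally use 1 g per gram, or about 0.6 µmol per sample, and repeat the calculation at the usual upper limit of 2 g per gram.

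The addition will be (target concentration × mixture volume − amount present) / (stock concentration − target concentration). Totals of 1.1 and 2.3 µmol call for about 20 µL for barley and 7 µL for rice.

The provisional factors rest on limited evidence, and laboratories can disagree. Before adding stock, we will spin buffer identically in each device, confirm that retentate and filtrate together account for the feed, and calculate cf = (final − initial) / [(n − 1) × initial].

Protein samples will also be assayed by proton NMR, since fouling may raise retention. We will compare the one-proton maltoside signal at 5.34 ppm, detectable above about 0.2 mM, with 1 mM DSS per proton and correct for dilution. Measured totals will supersede estimates.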